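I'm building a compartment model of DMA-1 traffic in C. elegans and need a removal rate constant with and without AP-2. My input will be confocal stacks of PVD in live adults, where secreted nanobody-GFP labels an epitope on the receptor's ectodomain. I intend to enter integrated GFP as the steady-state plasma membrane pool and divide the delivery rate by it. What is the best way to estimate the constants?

These images form when nanobody catches exposed receptor, and the label can stay attached after uptake. GFP therefore records past as well as present exposure. Without AP-2, this reporter gets dimmer, so at a fixed delivery rate your formula would give an endocytosis mutant faster removal. A depleted internal pool is the likeliest cause of the dimming, but lower receptor synthesis, delivery or nanobody availability hasn't been excluded.

Enter GFP as labeled surface plus labeled internal receptor. Fit removal constants only after measuring the surface pool separately, for example as acid-quenchable extracellular pHluorin.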